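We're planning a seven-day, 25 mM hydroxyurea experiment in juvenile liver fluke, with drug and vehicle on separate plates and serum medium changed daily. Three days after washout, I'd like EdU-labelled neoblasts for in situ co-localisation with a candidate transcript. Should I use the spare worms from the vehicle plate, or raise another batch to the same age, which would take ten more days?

Exhausted medium is what people usually fear in leftover cultures, but daily changes prevent that.

Looking for dividing cells after a washout does resemble a known trap. Long, strong treatments can leave cells unable to restart. Flukes given your drug regimen resume growth within three days while EdU-positive nuclei stay scarce, so their neoblast transcripts should remain low. Rebound can be demanded only at a dose shown to allow recovery.

However, that injury requires exposure, and your spare worms come from the vehicle plate. They will never meet hydroxyurea, so their neoblasts have no arrest to recover from. A new batch would only reproduce the same conditions.

Use the spares. Give them the usual 24-hour EdU pulse before fixation, hybridise with your probe and its negative control, and score the overlap.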